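At a glance, I would have said that the blank layers in an antibody-stained oat grain contain no xylan. According to my reading, that wall polysaccharide is present and labels well after alkali, which probably removes acetyl groups covering it. Nobody would say that alkali makes xylan. A treatment can brighten a sample merely by clearing the probe's path.

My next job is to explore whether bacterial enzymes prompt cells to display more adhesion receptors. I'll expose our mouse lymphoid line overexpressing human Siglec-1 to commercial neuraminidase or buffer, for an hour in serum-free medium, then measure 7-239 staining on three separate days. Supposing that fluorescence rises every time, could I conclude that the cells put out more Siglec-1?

I too would be reading quantity from one epitope after stripping material from around it. Whichever sample keeps its covering is underestimated, and just as reliably on every repeat. My xylan is Siglec-1, my alkali is the enzyme, and the covering is sialic acid that the receptor binds on its own cell. The difference is that living cells really can deliver more protein, so the wrong explanation would sound plausible, and I need a way to tell the two apart.

A rise with 7-239 alone would not support the claim. That clone is hindered by masking despite nanomolar binding, and is expected to brighten after neuraminidase. Clone 7D2, another ligand blocker, is far less sensitive and gives a fairer estimate of amount.

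I'll add separate 7D2 tubes and work out each clone's enzyme-to-buffer ratio from background-subtracted medians. If 7D2 stays near one while 7-239 rises, I'll conclude that a similar amount of receptor has become easier to reach. If both rise substantially, I'll test abundance by surface biotinylation and immunoblotting.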